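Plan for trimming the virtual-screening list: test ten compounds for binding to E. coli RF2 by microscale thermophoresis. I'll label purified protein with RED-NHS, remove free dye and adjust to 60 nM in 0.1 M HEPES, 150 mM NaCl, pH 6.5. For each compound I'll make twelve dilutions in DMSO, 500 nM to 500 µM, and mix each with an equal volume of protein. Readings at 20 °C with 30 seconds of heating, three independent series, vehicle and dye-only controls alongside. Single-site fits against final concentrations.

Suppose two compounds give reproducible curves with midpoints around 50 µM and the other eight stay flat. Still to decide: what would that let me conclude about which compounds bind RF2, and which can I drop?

If this screen sent you after the wrong compounds with every control looking fine, the step I'd go back to is the mixing. Compounds diluted in DMSO and mixed with an equal volume of protein leave 50% DMSO in every capillary. Thermophoresis is normally run at a few percent, and many proteins begin to suffer above roughly 5 to 10%. At 50%, RF2, a flexible multidomain protein, is very likely to be partly unfolded or aggregated, and the heat of mixing won't help. Even if some fold survived, that much solvent would greatly weaken the hydrophobic contacts that drive most small-molecule binding.

Your controls wouldn't expose this. DMSO is constant across the series, so the vehicle gives a steady baseline whether or not RF2 is folded. Dye-only samples test for effects on the fluorophore and say nothing about the protein's state. Independent series simply reproduce the same conditions. Gross aggregation might show as bumpy traces, but soluble, unfolded protein can give smooth ones, and compounds that associate with it or alter its aggregation can give tidy curves.

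So you couldn't conclude that the two bind native RF2, or treat 50 µM as a dissociation constant, and you can't drop any of the other eight. Real binders could easily be flat in this solvent.

Instead, make concentrated DMSO stocks and dilute them into buffer so that every capillary has the same final DMSO, ideally 2% or less. A 25 mM stock gives your present top final concentration of 250 µM at 1%, solubility permitting. Include about 0.05% Tween-20, and confirm that RF2 stays folded in that buffer by thermal unfolding or circular dichroism. Then rerun all ten, confirm hits by a second method such as ligand-observed NMR, and deprioritise those that remain flat while staying soluble.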